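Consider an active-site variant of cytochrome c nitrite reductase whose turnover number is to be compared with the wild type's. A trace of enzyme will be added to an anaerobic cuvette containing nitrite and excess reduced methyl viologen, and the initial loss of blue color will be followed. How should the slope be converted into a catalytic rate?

Each viologen radical supplies one electron, and reducing nitrite to ammonium takes six. Beer's law therefore gives v = −(dA/dt)/(6εl), where ε is the radical's extinction coefficient and l is the path length.

Nothing in this expression requires an intermediate to accumulate. An NO donor and an extra hour matter when a variant's nitrosyl must be trapped with scarce weak reductant, whereas this assay follows turnover with plentiful strong reductant. Measure the initial slope as usual, subtract the enzyme-free blank, and divide v by the active-site concentration.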